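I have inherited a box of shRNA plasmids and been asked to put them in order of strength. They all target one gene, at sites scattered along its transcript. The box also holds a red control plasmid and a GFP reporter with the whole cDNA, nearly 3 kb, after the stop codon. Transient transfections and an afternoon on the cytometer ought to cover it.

A quick league table could put good hairpins near the bottom merely because they bind far from GFP. With so much inserted sequence, I could also underrate the panel overall. Replicates would only repeat those errors.

So my real job starts with cloning. I'll map the sites and cover them with overlapping native stretches of about 400–650 bp, keeping a few dozen flanking bases per site. Each stretch goes into its own copy of the vector, in sense, straight after GFP's stop.

I'll transfect each hairpin with its stretch and the red plasmid, alongside empty-vector and non-targeting controls for every stretch. Two days later, I'll take percent positive times geometric mean for each colour and divide by the corresponding empty-vector figure, giving g and r. I want 100 × (1 − g/r) above about 75, with r close to one.

That length is no proven optimum. If overlapping stretches disagree, I'll move the disputed site nearer GFP and repeat. My favourites must also work on the real transcript, which may fold differently.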